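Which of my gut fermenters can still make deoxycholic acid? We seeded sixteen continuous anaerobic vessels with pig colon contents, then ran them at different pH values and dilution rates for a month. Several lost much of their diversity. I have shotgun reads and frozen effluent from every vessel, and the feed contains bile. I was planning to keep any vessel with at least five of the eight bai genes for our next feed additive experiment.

Choose vessels by baiE. Your cutoff can be met by baiA, baiB, baiCD, baiF and baiH after producers have washed out, probably because surviving bacteria encode relatives of all five.

Build a database of all eight proteins spanning Clostridium scindens, Dorea AM58-8, Eubacterium c-25, Oscillospiraceae CAG:103 and UBA11811, and any pig-derived operons available. Add related enzymes as decoys. Try 80% identity across 30 residues, with two independent fragments per gene. A narrow database misses carriers, and compensating with lower identity lets in stray baiE-like genes.

Look over each vessel's gene pattern. Keep those showing baiE with baiG or baiI, verifying that the common five occur too. Vessels lacking all three markers are negative, although shallow sequencing can miss rare carriers. Anything else is uncertain and needs its alignments checked, with baiE breaking ties, because conversion is possible without baiG or baiI.

The evidence for these markers is slim and comes from human stool. Measure deoxycholic acid in feed and effluent before committing. Free cholic acid alone shows only deconjugation.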